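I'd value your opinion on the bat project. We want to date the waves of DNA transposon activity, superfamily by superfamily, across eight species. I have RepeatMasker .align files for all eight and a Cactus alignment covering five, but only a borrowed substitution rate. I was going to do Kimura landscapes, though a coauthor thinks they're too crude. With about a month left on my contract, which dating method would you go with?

I'd keep the Kimura landscapes and use Cactus to check the main waves, which fits a month and answers your coauthor.

Spend the first week running calcDivergenceFromAlign.pl on all eight, with CpG correction, provided they were masked with the same library. Age is divergence from consensus divided by the rate, with no factor of two.

Then take two weeks to score presence or absence of the biggest families across the five aligned species, using halLiftover and requiring both flanks to align. That brackets insertions between published speciation dates without your borrowed rate. You can also estimate your own rate with phyloFit on ancestral repeats and those dates.

Give ranges for the other three species, and save the last week for writing and handover.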